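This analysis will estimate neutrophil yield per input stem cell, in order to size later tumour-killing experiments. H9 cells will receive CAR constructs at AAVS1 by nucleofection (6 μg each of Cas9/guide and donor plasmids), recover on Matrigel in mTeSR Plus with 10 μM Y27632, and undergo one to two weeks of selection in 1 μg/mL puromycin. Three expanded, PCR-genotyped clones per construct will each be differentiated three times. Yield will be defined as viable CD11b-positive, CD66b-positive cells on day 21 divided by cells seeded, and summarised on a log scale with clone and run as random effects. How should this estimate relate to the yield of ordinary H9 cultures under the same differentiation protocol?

The readout counts living cells carrying two surface proteins. CD11b is broadly myeloid, whereas CD66b is largely restricted to granulocytes. If granulocyte differentiation failed, residual stem cells, stroma and monocytes would leave the gate nearly empty. Eosinophils can carry both markers, but they would have to form a substantial fraction specifically in edited cultures to distort the comparison. That is unlikely under a shared neutrophil protocol.

A second possibility is that editing, selection or cloning erodes pluripotency, so that the denominator includes cells unable to respond. Halving the yield this way would require roughly half the seeded cells to have lost competence, which would usually be evident during expansion. Nucleofection stress and Y27632 exposure are transient, mTeSR Plus on Matrigel maintains undifferentiated cells, and AAVS1 insertion is generally well tolerated. The CAR also has little of its immune signalling machinery available in stem cells.

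Later, tonic CAR signalling could alter myeloid survival or raise CD11b and CD66b through degranulation. Brighter staining of already positive cells would not increase their number, however, and nothing given suggests signalling strong enough to kill a large share of progenitors.

The estimate should therefore approximate the yield of ordinary H9 cultures, with any editing effect probably smaller than the usual variation between differentiations. Back-transformed, it gives a geometric mean yield for the very clones that will supply the killing assays, and those experiments can reasonably be sized from the lower end of the prediction interval for a new run.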